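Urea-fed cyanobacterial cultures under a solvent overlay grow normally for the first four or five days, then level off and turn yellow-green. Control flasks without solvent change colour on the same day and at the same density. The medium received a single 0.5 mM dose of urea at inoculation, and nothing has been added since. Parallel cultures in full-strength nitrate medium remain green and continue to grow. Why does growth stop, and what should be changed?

The cultures have almost certainly run out of nitrogen, and they need repeated urea feeding. A 0.5 mM dose supplies only 1 mM nitrogen, compared with 17.6 mM in BG-11 or about 12 mM in A+. That supports roughly 0.15 g/L of dry biomass, after which the cells break down their blue phycobiliproteins to recover nitrogen and turn yellow-green. The identical timing without solvent clears the overlay.

Add 0.5 to 1 mM urea every two days, starting on day two or three, and move to daily additions as the cultures thicken. As a guide, each additional gram of dry biomass per litre needs about 3.5 to 4 mM urea. Small doses are safer than one large one, because several millimolar urea harms some strains, and surplus can be released as ammonia, which is more toxic at high pH. Buffer near pH 7.5 to 8, for example with 20 mM HEPES. Use a fresh, filter-sterilized 0.5 M stock, since urea decomposes on autoclaving, and pipette it beneath the overlay. Adding 50 µL to 50 mL gives 0.5 mM.

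To confirm the cause, split a newly yellowed culture into three, giving one portion 1 mM urea, one 5 mM nitrate and one nothing. Both fed portions should regreen within one to three days. If only nitrate works, urea use is impaired, so check the pH and try about 0.5 µM nickel sulfate, since urease needs nickel and standard recipes often omit it. If neither works, compare the two medium recipes for missing phosphate, sulfate or iron.

Where regular feeding is impractical, test single starting doses of 1, 2 and 4 mM and use the highest that grows cleanly, or include nitrate if urea need not be the sole source. For a fair comparison between the two sources, supply equal total nitrogen, counting two nitrates per urea. Any product measurements already taken after day four or five should be treated as coming from starved cells.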